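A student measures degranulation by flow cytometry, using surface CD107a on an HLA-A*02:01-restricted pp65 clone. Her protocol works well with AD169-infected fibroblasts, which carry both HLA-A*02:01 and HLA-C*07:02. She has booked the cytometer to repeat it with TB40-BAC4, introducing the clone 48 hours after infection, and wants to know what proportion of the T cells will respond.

Question 1. Should she expect a slightly smaller version of her AD169 response?

No. She should be prepared for background staining, even with IFN-γ-pretreated targets. Degranulation requires presented peptide, just as cytokine release does. AD169 probably outruns evasion by delivering exceptional amounts of pp65. With less, TB40-BAC4's US11 seems sufficient, despite the absence of US2, US3 and US6.

Question 2. How can she make a negative result interpretable?

She should include uninfected, peptide-loaded and AD169 targets, plus an HLA-C*07:02-restricted IE-1 clone. From the CD107a-positive percentages, she calculates (infected − uninfected) / (peptide-loaded − uninfected). A pp65 value near zero with successful peptide and HLA-C controls indicates poor epitope presentation. If both clones respond only to peptide, she should stain the targets for IE-1.

Question 3. Would that result mean clinical-like strains always escape pp65 T cells?

No, because findings vary between laboratories. Highly active lines can degranulate against Merlin, and engineered cells can respond during continuous co-culture. She should check her system by changing timing, dose and effectors individually with one stock.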